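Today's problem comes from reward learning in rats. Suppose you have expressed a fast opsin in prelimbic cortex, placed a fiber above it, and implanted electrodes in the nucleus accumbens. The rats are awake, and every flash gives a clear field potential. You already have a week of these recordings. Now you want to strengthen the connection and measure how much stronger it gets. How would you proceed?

Many of you will say theta-burst, because it potentiates in slices. Treat that as a candidate. It can work in awake animals, as it does at mouse thalamus-to-cingulate synapses. Yet from mouse orbitofrontal cortex to dorsomedial striatum, theta-burst and 5 Hz do essentially nothing, while minutes of 60 Hz strongly depress the response. That evidence is thin, labs get mixed results, and none of it settles what your rats will do. You have to screen.

First, adjust the light until 15 ms pulses at 0.2 Hz give reliable responses. Record for 30 minutes before induction and 30 minutes afterward.

Second, compare several protocols that your opsin can follow. You might try theta-burst, 5 Hz for 15 minutes, and 60 Hz for five minutes. Above all, include rats that receive only test pulses on the same schedule, because responses can drift unaided.

Third, measure peak-to-peak amplitude in the 100 ms after each flash. Keep electrodes where, during baseline, it significantly exceeds the amplitude in the 100 ms before.

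Fourth, for each minute, calculate 100 × amplitude / mean baseline amplitude. Your plasticity estimate is the stimulated group's change minus the controls' change.

Fifth, average electrodes within each rat and calculate a confidence interval across rats. Neighboring electrodes are correlated, so counting them separately makes trivial differences look convincing.

What if nothing happens? Check that the light evokes spikes, and show that something can move the response. Sustained 60 Hz is worth trying for that purpose, although it also needs validation in rats. Track movement, which stimulation can alter. And if something does happen, remember that field potentials alone cannot distinguish synaptic change from altered cortical excitability.

Build your learning experiment on a protocol only after it has passed this screen.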